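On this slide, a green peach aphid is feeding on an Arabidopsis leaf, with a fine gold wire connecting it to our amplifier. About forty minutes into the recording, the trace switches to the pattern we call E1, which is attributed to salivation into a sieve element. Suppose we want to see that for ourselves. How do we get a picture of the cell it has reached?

Your only marker of that cell is the stylet bundle, and it is attached to an easily dislodged animal. Pour liquid nitrogen on the aphid and you will probably lose both. So let it hang beneath the leaf and, during E1, pour on top. The blade takes the force while the aphid freezes. You should still expect embedded stylets only once in two or three tries. Our grounds are practical experience on thin melon leaves, with no measurement of the benefit, so count your successes in a small first batch.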